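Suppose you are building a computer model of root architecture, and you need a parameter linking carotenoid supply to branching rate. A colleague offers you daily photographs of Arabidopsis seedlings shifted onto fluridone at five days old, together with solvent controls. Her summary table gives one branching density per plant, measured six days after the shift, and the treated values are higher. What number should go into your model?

Each of those densities comes from a root built partly before treatment and partly during it. The earlier part produces extra laterals, apparently because auxin rises briefly. The later part grows poorly and branches less. No single parameter captures both.

So return to the photographs, locate the tip at the shift, and tabulate daily lateral counts and lengths on each side against the corresponding control segments. Fit two time-dependent responses. Don't discard the high density as mere shortening, or substitute totals or new growth alone, because your model could then omit a real burst of branching.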